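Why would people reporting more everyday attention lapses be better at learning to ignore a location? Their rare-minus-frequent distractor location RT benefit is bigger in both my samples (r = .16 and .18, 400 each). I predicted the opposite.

My bet is that they aren't learning better, but have more distraction to reduce. People reporting lapses may be slower and more strongly captured, so the same proportional suppression saves more milliseconds. With two samples agreeing, chance is unlikely.

Reanalyse using log RT, then plot distractor-absent, frequent and rare conditions against lapse scores. Greater capture predicts larger costs at both locations, whereas better suppression predicts a smaller cost at the frequent one. Report the correlation before and after adjusting for capture (rare minus absent RT). Use separate rare-location trials for each score, since shared trials build in a correlation. Better still, model all three conditions hierarchically, as noisy capture scores leave some confounding. If adjustment removes the association, you can't distinguish learning from distractibility.

Check the correlations and the benefit's split-half reliability with and without bivariate outliers, which can inflate both.

People reporting lapses might also have stronger carryover from the previous trial, so drop distractor location repeats, and check errors for a speed-accuracy trade-off. If the association survives, I'd take stronger learning seriously. Greater slowing for targets at the frequent location on distractor-absent trials would add support, but that score is too noisy for a null to count against it.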